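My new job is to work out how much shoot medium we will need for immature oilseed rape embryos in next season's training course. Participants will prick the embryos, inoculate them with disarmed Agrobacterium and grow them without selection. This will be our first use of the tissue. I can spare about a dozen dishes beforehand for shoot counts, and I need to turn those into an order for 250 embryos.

My first instinct is to skip the bacteria and shave something off for infection. That would be fine if I knew this procedure caused a particular loss in this tissue, but I have no such figure. I also know of an exception to the usual losses. Pricked immature camelina embryos, specifically Cam139 given LBA4404/pSB1, regenerate over twice as many unselected shoots as pricked ones left uninoculated. I cannot assume rape does the same, but if it does, my shortcut would leave the course badly short of medium.

So six dishes will get the whole course procedure, inoculation included, and six will get only the needle. I will regenerate both sets with Timentin, leave out hygromycin, and count at ten weeks, keeping barren embryos in the denominator. A gap smaller than the spread among dishes will not persuade me of anything.

If anyone later wants transgenic plants, I will estimate that yield separately under selection. For this order, I will multiply shoots per inoculated embryo by 250 and buy medium for that total, whichever group comes out ahead.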